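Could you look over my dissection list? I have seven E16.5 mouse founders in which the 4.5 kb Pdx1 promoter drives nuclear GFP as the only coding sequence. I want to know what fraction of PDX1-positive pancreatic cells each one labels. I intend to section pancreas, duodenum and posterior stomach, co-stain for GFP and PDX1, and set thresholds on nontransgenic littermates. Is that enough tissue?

Yes, go ahead with that list. A wider collection matters when the cargo maintains progenitors. FGF10 under this promoter, for instance, apparently preserves briefly expressing lung cells, so every lung lobe needs sampling. Your construct encodes only GFP, which gives cells no signal to persist or multiply, and your question concerns pancreatic labeling. Cut evenly spaced sections, fix the threshold using the littermates, and divide double-positive nuclei by all PDX1-positive nuclei. Report each founder separately, since integration site and mosaicism affect coverage.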